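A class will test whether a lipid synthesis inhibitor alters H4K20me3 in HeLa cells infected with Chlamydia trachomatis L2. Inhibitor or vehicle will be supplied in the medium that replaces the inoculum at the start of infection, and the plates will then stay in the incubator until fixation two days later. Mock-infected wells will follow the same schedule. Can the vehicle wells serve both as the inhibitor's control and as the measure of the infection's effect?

**Question 1. The inhibitor goes in as the inoculum comes off, and the medium then stays put. Why does that matter?**

It means that dosing involves no feed partway through infection. In this system, replacing the medium at 24 hours partly suppresses histone hypermethylation at 48 hours, even without a compound. Experiments dosed that way understate the infection's effect and need untouched wells to reveal the loss. The class's schedule has no such step.

**Question 2. Would extra wells that skip refeeding add anything?**

They would not, because every well already skips it. Whether a later feed acts by resupplying something or by removing accumulated metabolites, it has no opportunity to do either here.

**Question 3. How should the class analyze the plate?**

They should stain all wells together and score plenty of nuclei, expecting hypermethylation in only some infected cells. Infected vehicle wells compared with mock-infected vehicle wells give the infection's effect in this assay. Infected inhibitor wells compared with infected vehicle wells give the inhibitor's effect. The class should run the experiment as planned.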